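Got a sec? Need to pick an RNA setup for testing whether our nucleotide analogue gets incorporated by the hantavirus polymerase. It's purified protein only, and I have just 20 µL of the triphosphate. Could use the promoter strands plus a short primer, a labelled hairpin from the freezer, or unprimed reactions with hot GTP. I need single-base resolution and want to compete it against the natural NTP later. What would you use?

I'd use the promoter strands plus a short, 5′-labelled primer. The promoter helps activate the polymerase, and a defined primer gives you single-base resolution and a straightforward competition assay.

1. Choose a primer whose next templated base pairs with your analogue, ideally followed by a different base. Hantavirus ends are repetitive and allow realignment, so try two or three primers and establish the register with natural NTPs before spending any analogue.

2. Start with 5 µL reactions containing about 0.5 µM enzyme, 0.5 µM of each promoter strand and 0.25 µM primer. Use your usual buffer, or HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 1 mM DTT. Load the 5′ strand first so the promoter strands don't just anneal to each other.

3. Check that the primer survives with enzyme alone. The hantavirus endonuclease is very active, especially in manganese, so use an endonuclease-dead mutant if available. Add 1 mM manganese only if activity requires it, since it also relaxes selectivity.

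4. Run no NTP, the correct NTP, a wrong NTP and analogue at 10 and 100 µM, for 30 to 60 minutes at 30 °C. Stop with formamide and EDTA, and resolve on a 20% urea sequencing gel. Add the following NTP in a parallel lane to test for termination.

5. For competition, hold the natural NTP fixed and titrate the analogue. If their products comigrate, titrate each separately and compare incorporation efficiencies. Avoid the full NTP mix initially, because de novo initiation can outcompete the primer.

If your stock is 10 mM, diluting 1 µL to 1 mM covers twenty reactions at 100 µM. Freeze the rest in small aliquots.

The hairpin is worth one pilot with natural NTPs, and is a good fallback if it extends cleanly and templates the right base. Keep unprimed hot GTP reactions for checking activity or overall inhibition, since their mixed products make incorporation hard to assign.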